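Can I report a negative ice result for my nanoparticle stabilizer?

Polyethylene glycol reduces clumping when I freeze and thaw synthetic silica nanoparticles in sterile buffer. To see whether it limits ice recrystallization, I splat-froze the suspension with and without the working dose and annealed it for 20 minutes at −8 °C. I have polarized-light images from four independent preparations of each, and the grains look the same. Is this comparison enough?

Best answer: Yes, provided the measurements bear out your impression.

A negative result like this can mislead when someone is explaining the protection of cells but has assayed the additive without them. Cells may change how an additive behaves, so that person should compare additive plus cells with cells alone before dismissing inhibition. You are freezing synthetic particles in sterile buffer, and you assayed that very suspension. There are no missing cells to account for.

Go ahead with the normal analysis. Average the sizes of the ten largest grains in each field, then combine fields into one value, G, per preparation. Calculate G(with polymer)/G(without polymer). You can get a confidence interval by comparing the groups on log G and transforming back. Count preparations as your replicates, since grains within a wafer are not independent.

If the ratio is close to one with a tight interval, state that the polymer caused no detectable inhibition in your formulation under these conditions. It is then reasonable to pursue other explanations, such as adsorbed polymer keeping the particles apart.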